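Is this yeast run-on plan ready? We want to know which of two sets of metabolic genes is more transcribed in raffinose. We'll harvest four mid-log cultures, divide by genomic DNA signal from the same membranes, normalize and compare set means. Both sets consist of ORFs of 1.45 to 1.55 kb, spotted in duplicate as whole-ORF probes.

**Best answer:** With any comparison between groups, ask whether something else that moves the score differs too, because it can manufacture an effect. In eyeblink conditioning, poorly learning mice can appear mistimed because more of their detected blinks are stray movements.

For run-on, the candidate is ORF length. Even after genomic DNA division, signal declines with length faster than Pol II ChIP, favouring the shorter set. Where lengths differ, you subtract the difference between the two assays' length curves for each probe design.

You have no shorter set, though. Everything is about 1.5 kb and probed the same way, so that subtraction would take essentially the same amount from both means. Go ahead as written, and report the difference between sets with a confidence interval from your four cultures.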